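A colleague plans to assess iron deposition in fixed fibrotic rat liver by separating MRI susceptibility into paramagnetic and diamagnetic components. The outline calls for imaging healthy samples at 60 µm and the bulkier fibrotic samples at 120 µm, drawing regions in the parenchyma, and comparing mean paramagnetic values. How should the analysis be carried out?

Unequal voxels could confound this comparison. In fixed amyloid-model mouse cortex at 9.4 T, downsampling and rerunning DECOMPOSE-QSM raises paramagnetic values and lowers diamagnetic magnitude, mimicking added iron. Liver needs its own check.

Crop the healthy samples' k-space to 120 µm without changing the field of view. Redo unwrapping, background removal, inversion and separation, which simple map averaging misses. Compare identical regions across sizes: that opposing movement reveals the shift, while steady values mean it matters little here. Revise the outline to give both groups one voxel size and pipeline.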